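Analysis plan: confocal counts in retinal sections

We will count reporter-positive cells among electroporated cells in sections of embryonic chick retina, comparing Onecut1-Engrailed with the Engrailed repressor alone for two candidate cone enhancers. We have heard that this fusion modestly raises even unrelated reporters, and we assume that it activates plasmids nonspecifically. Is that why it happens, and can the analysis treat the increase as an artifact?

Flow cytometry shows rises of about 2- to 4-fold for several enhancers, including bipolar Chx10, so we expect them in sections too. The cause is unsettled. Nonspecific activation is possible, but so is a real boost to differentiation from blocking Onecut1, and automatic correction could erase true responses. Enhancerless reporters stay silent and cannot flag the rise. We will therefore count three enhancers from different unrelated cell types, in the same backbone, under both effectors. We will report every fusion-to-repressor ratio and call neither candidate specifically upregulated if the references rise equally.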